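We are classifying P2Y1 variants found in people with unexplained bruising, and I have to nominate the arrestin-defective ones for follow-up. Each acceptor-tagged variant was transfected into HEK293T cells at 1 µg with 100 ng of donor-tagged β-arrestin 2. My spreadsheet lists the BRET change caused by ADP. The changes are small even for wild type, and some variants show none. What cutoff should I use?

Wait before setting a cutoff. At that dose, P2Y1's constitutive activity can occupy arrestin without ADP, so an overactive variant and a defective one could both score zero.

For wild type and each variant, screen 1–1,000 ng of receptor in roughly threefold steps, keeping arrestin and total DNA unchanged. Measure vehicle, 10 µM ADP and 10 µM MRS2500 alongside donor-only cells. A raised baseline that this inverse agonist lowers reveals existing recruitment. Find the dose giving wild type its best reproducible ADP increase, then compare variants at matched surface expression, reporting both basal and stimulated recruitment.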